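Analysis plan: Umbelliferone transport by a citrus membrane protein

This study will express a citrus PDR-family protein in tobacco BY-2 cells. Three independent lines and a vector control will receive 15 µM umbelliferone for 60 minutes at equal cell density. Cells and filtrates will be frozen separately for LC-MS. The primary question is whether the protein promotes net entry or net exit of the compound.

BY-2 cells can rapidly store coumarins as glycosides, leaving the free compound a minor part of their contents. Because an exporter may deplete those glycosides while increasing the free pool, cellular umbelliferone alone will not determine direction. Our primary outcome will be C/(C + M), where C and M are the moles of umbelliferone plus all its conjugates in cells and filtrate, respectively. Glycosides will be calibrated against a glycoside standard. Given similar recovery, values below the control with more in the filtrate will indicate net exit, and the opposite pattern net entry.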